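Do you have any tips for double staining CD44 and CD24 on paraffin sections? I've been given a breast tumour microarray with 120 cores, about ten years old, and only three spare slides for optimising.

Optimise on ordinary breast tumour sections of similar age, and save your three spares for confirmation. I'd use sequential tyramide immunofluorescence, which boosts weak signals and separates two membrane stains better than chromogens do.

1. Establish each antibody alone, with tonsil and normal breast as controls. CD24 is the troublesome one. SN3b is widely used but its specificity has been questioned, so validate your clone on known positive and negative cell pellets.
2. Bake for an hour at 60°C to limit core loss. Compare pH 6 and pH 9 retrieval for 20 minutes at about 95°C.
3. Block peroxidase and protein, then apply CD24 overnight at 4°C, titrating around the datasheet dilution. Follow with HRP polymer and far-red tyramide, where autofluorescence is lower.
4. Heat strip, stain CD44, and add DAPI. Include a control omitting the CD44 primary to confirm stripping.
5. Use one spare for the full protocol, one for adjustments, and keep one in reserve.

Ask whether the slides were cut recently, because stored sections lose antigenicity much faster than blocks, and request fresh cuts if possible. If autofluorescence overwhelms the signal, single DAB stains on adjacent sections still allow comparison by core.

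Score only tumour cells, since lymphocytes express CD44, and look for internal positive staining before calling a core CD24 negative.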